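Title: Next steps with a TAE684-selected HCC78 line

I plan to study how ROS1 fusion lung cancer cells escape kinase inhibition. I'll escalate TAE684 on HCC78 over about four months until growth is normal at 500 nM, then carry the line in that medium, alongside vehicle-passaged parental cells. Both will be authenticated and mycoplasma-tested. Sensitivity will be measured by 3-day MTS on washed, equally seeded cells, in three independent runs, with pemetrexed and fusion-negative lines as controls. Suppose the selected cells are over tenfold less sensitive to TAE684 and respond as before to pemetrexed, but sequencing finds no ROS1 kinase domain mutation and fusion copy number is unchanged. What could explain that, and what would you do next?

HCC78 cells depend on the SLC34A2-ROS1 fusion kinase to drive ERK, AKT and STAT3 signalling. TAE684 competes with ATP at that kinase. Cells can escape either by keeping ROS1 active despite the drug or by supplying the same downstream signals another way, and months of escalation will select for whichever works.

Your result would point to acquired resistance through a bypass pathway. The unchanged pemetrexed response argues against general drug tolerance or a growth-rate artefact, while the sequence and copy number exclude the two most obvious changes to the target. EGFR or another ERBB receptor is my first candidate, followed by MET, AXL, an activating RAS mutation or loss of NF1. A mesenchymal shift, altered fusion expression or drug efflux is also possible.

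I would first treat both lines with a TAE684 dose series for a few hours and blot for phosphorylated and total ROS1, ERK, AKT and STAT3. If ROS1 phosphorylation is suppressed or absent while ERK or AKT stays active only in the selected cells, that supports bypass. If ROS1 stays phosphorylated, look at drug accumulation, fusion expression and subclonal mutations by deep sequencing. ROS1 knockdown and a second inhibitor, such as crizotinib, will show whether the cells still need the fusion.

To identify a bypass, compare the lines on a phospho-receptor kinase array and sequence the RAS pathway genes. Then inhibit the leading candidate, for example EGFR with gefitinib, with and without TAE684, and confirm by knockdown. Restored TAE684 sensitivity, or a new dependence on that candidate alone, would be good evidence for the mechanism.

Finally, freeze early stocks, isolate several clones and grow some cells without drug for a few weeks. This will tell you whether you have one mechanism or several, and whether the resistance is stable or a reversible adaptation.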